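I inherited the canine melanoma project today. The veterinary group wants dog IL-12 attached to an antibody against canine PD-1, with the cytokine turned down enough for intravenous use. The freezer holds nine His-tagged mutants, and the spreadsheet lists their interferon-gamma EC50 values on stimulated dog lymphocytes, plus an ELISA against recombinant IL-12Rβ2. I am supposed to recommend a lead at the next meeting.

Each of these EC50 values probably reflects two events: p40 catches IL-12Rβ1, and then p35 brings in IL-12Rβ2. Damage to either reduces interferon-gamma, and the ELISA only sees the second contact. Our antibody can stand in for the catching. So I need to know which mutants no longer stick to cells, and nothing in the spreadsheet tells me.

I'll express both canine chains in a cell line and run anti-His flow titrations, starting with 10 pM to 1 µM and making sure wild type plateaus. The receptor-negative parent gives my background, and activated dog T cells give my confirmation.

My lead should show very little binding while still inducing interferon-gamma at the top doses. Any weak mutant that sticks normally goes to the bottom, since it would probably stay weak after fusion and could be soaked up by the wrong cells.

I'm extrapolating from sparse mouse and human evidence. Before committing, I'll make PD-1 and irrelevant-antibody versions, divide the control EC50 by the targeted EC50, and check that PD-1 blockade removes any advantage.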